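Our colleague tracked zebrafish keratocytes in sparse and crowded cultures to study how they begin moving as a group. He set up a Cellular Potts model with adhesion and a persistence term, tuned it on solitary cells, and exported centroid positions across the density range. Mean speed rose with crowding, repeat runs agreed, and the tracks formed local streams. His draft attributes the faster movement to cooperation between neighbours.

A cell in a Potts simulation is a set of lattice sites with one label, and ordinary size penalties do not require those sites to stay attached. Propulsion can drive pieces of one cell through another, producing fast movement where there should be obstruction. The draft's evidence cannot exclude this. Centroids hide the pieces, repeats reproduce the same defect, and streams also appear in models that get the density response wrong.

Before claiming cooperation, he should inspect individually coloured cells and report the fragmented fraction at each density, taking care over cells that wrap around periodic borders. Above all, he should repeat the series with a connectivity constraint as the sole change and overlay the speed curves. The slope may change sign. He should also verify that solitary keratocytes still glide realistically, recalibrating if necessary, and check whether persistence time follows speed as density increases.

How much his settings are affected can only be learned from these runs. The cooperative explanation deserves further testing only if cells that hold together still accelerate.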